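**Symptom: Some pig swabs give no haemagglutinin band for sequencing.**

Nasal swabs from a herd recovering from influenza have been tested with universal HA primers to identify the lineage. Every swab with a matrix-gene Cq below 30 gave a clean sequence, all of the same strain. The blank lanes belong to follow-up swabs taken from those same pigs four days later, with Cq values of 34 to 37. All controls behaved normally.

**Likely cause and remedy:** There is too little template. Poor primer fit, which calls for a pool of lineage-matched pairs, is a concern when strong swine samples fail HA yet amplify another segment. Here every strong swab sequenced, so the primers demonstrably bind the virus these animals carry. The blanks simply track declining shedding. Keep the current primers and report the lineage from the earlier swabs. If a late sample matters, extract it again into a smaller volume and repeat once, then record any failure as positive but too weak to type.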